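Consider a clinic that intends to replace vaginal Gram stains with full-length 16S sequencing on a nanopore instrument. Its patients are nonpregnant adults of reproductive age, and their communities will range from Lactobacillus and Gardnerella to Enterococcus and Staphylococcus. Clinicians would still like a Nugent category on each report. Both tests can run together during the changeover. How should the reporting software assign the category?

Most people would begin by translating read fractions into Nugent points. Missing lactobacilli earn four and Gram-positive cocci earn none, so Enterococcus or Staphylococcus dominance comes out as intermediate. In nonpregnant US women of reproductive age, however, these communities often score 0–3, perhaps because a minority of lactobacilli can still amount to many cells on a slide. A low score thus does not establish Lactobacillus dominance.

A different sequencing method may behave differently, so use the changeover to check every community type. Flag profiles poor in Lactobacillus, Gardnerella and BVAB1 (type IV-C), and split them by subtype, keeping Enterococcus (C2) apart from Staphylococcus (C4). Have one smear per patient scored blind to the sequencing. Within each subtype, divide the counts scoring 0–3, 4–6 and 7–10 by the total. Try these fractions as predictions, and test them on a later set of blindly read slides before they reach a report.

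For any subtype with too few pairs, the clinic should keep staining and report the score read at the microscope.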